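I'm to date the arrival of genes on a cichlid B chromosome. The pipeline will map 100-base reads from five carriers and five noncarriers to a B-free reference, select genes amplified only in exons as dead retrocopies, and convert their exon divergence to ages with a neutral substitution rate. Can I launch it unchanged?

I notice that the sorting trusts one assay to see every variant. Whatever it cannot see gets assigned to the wrong class. Papillomavirus PCR does this, calling virus unintegrated when the break lies outside its short target.

My unseen variants would be introns too divergent to align. An old, complete duplicate with exons conserved by selection would enter my retrocopy set, and a neutral clock would make it too young.

So I can't take exon-only excess as proof of retrotransposition. Before dating anything, I'll compare carrier and noncarrier long reads by genomic alignment and remove genes with amplified, variant-rich introns. That alignment may miss real retrocopies, so I'll separately give splice-aware GMAP the candidate reads, clipped and unmapped included, and keep genes with direct exon joins.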